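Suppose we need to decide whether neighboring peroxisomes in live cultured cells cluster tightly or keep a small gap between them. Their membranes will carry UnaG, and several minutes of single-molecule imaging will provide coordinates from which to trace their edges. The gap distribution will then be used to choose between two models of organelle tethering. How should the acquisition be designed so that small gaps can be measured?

Scavenge oxygen while supplying bilirubin. Use 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin in phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES at pH 8, with about 300 W/cm² at 488 nm.

To see why, note that each edge is blurred by roughly s/√N, where s is the spot width and N is the photons per flash. N equals the detection rate divided by the off-rate. Switching off is mainly photo-oxidation of bound bilirubin, so aeration lowers N and can blur a gap into apparent contact.

Scavenging cuts the off-rate of isolated UnaG about fivefold, and rebinding of bilirubin sustains blinking. Because the improvement in live cells has no established size, calculate precision from your measured photon counts. Limit motion blur by making one-second images with high-density analysis.

Protection from this light is known for Cos7 cells, and peroxisomal oxidases use oxygen. Compare your cells' movement, shape and viability after exposure with unilluminated cells in scavenging and ordinary media. Unless tolerance is poor or tethering itself needs oxygen, measure the gaps with the scavenger present.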